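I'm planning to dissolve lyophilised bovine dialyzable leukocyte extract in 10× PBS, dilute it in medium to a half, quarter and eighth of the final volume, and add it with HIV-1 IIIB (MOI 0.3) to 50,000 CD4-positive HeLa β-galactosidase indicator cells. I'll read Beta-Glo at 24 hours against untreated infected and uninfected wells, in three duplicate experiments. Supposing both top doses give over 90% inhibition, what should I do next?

Let's work out what the cells sit in. We have 10× PBS at roughly 2,900 mOsm/kg and medium at about 300. Half the final volume gives roughly 1,600, a quarter 950 and an eighth 620, before counting the extract. Even our lowest dose is twice isotonic.

Now we compare rates. Water leaves cells within minutes, and severe hypertonicity shuts down translation within about an hour. Our signal needs many hours of reverse transcription, integration and Tat-driven enzyme synthesis. At three to five times isotonic, we expect most cells to be dead or dying by 24 hours, so buffer alone should give over 90% apparent inhibition. Neither untreated control would reveal this.

Could the extract also be toxic? Possibly, but we cannot see that beneath the salt effect.

So we should treat the result as a probable osmotic artefact and next run 10× PBS alone at the same three fractions, with microscopy and an ATP viability assay. Then we redissolve the extract in water or medium, check that final osmolality is near 300, and repeat the titration with matched vehicle and parallel viability wells. Only inhibition at doses that leave cells healthy merits antiviral follow-up.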